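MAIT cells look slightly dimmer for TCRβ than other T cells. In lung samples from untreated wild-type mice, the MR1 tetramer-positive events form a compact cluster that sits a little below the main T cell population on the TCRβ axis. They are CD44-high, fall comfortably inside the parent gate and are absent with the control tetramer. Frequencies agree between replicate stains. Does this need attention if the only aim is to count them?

No, this is normal. Mouse MAIT cells typically show intermediate TCRβ staining, and bound tetramer can lower it a little further by competing with the antibody. A compact, CD44-high cluster that is absent with the control tetramer and reproducible between stains is just what you want. Keep the TCRβ gate generous enough to include it, as you have, and carry on counting.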